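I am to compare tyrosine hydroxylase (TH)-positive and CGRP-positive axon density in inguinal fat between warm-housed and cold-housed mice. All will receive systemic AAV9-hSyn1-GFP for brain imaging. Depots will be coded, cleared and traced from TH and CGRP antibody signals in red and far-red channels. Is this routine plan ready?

Scorer bias is the obvious worry, but the depots are coded.

The vector makes me pause, because tools presumed to reach everything can leave much untouched. In zebrafish, a few heat shocks leave most DNA barcodes unedited, probably because each switches few cells. Such gaps mislead only when the measurement relies on the tool's reach.

In this fat, hSyn1 can miss both my axon classes despite widespread synapsin, even with anti-GFP staining. Reports vary, so anyone tracing GFP should check coverage by counterstaining and start with EF1α, which labels both with less background than CAG.

My axons, though, are defined by antibodies. A fibre counts whether or not it expresses GFP, so I'll run the plan as written.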